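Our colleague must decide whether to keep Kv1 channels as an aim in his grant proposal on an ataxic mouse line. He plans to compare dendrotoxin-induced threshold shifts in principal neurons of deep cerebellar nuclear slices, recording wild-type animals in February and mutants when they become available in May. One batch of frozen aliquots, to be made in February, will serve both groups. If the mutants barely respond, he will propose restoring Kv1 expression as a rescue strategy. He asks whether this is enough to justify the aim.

The mutants will receive toxin that is three months older than the toxin given to the controls. In mouse cerebellar slices, frozen dendrotoxin appears to lose strength over weeks, even when aliquoted as recommended. Weak stock would produce just the result he intends to read as a channel deficit, and additional mutants would only make the biased estimate look more convincing.

The most valuable change is to the calendar. He should dissolve toxin when both genotypes are available, interleave them, and finish within about four weeks. If the groups must stay apart, each should have its own newly dissolved vial, preferably from the same lot. Every recording should carry the stock's age. Four weeks is a rule for planning and does not guarantee potency, so wild-type cells belong in the May sessions too.

The measurement also needs care. Threshold in putative principal neurons normally moves only about 4 mV in the negative direction on average, so a reduced response and an absent one look much alike. He should block fast synaptic transmission, apply 100 nM toxin for about ten minutes, and average at least 50 spikes before and during exposure in each cell. Toxin can push the voltage between spikes up or down, which changes their shape, so he should bring it back with steady current.

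If he does use February's stock in May, a small mutant response remains inconclusive until the toxin is checked. He should compare that stock with fresh toxin on wild-type principal neurons, several cells apiece, in interleaved slices with identical concentration, exposure and perfusion. A consistently smaller shift would indicate weakening. In that event, or if no aliquots remain, the first thing to try is recording the mutants again with fresh toxin.

He should build the rescue aim on this result only if mutants still respond clearly less to a solution that gives the full shift in wild-type cells.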